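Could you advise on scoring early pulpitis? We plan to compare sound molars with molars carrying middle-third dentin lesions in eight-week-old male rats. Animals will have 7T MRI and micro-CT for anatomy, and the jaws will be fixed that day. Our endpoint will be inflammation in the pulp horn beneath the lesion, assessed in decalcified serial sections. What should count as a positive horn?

The first thing I ask of any marker is whether healthy tissue at that site shows it too, since that would produce false positives. Rat pulp horns have this problem on T2 images. They are bright in sound teeth and under moderate caries alike, and only later disease shows, as spreading brightness or a dark zone at an exposure.

Your endpoint comes from sections, though, and sound horns lack an inflammatory infiltrate however bright they look in the scanner. The conventional criterion therefore works. Stain sections through the horn for CD43 and CD68, count positive cells per unit area with the reader blinded, and compare the groups. Expect sparse cells at this lesion depth, and read an infiltrate as early pulpitis even when it is confined to the horn.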